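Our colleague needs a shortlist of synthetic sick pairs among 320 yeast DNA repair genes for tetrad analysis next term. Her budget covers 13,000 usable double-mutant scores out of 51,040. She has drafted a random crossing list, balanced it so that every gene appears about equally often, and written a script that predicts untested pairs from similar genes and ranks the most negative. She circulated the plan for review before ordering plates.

Replace the list with 41 randomly chosen genes crossed against every other gene, including one another. This costs 41 × 279 + 820 = 12,259 scores, leaving 741 for random validation pairs elsewhere.

Her shortlist depends on finding similar genes through shared partners. Scattering provides only genes × coverage², about 21, and balancing cannot increase that average. The panel provides 41, probably improving the matches when so much is unmeasured.

Panels have not helped everywhere, so she should keep the validation scores out of all modeling and check predictions against them before dissecting tetrads.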